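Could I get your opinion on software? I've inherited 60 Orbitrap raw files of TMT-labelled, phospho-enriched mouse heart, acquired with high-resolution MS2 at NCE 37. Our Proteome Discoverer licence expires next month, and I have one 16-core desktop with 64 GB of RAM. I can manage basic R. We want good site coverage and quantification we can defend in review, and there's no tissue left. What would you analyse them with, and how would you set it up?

I'd use FragPipe, which is free for academic use and will run on your desktop. Export your Proteome Discoverer results before the licence expires.

Convert to mzML and load the TMT phospho workflow matching your plex. Search reviewed mouse UniProt plus contaminants and decoys at 20 ppm, with fixed TMT and carbamidomethylation, variable oxidation and two missed cleavages. Most phosphates fall off at NCE 37, so for modestly better coverage, replace variable phosphate with labile STY offsets (0, 79.96633, 159.93266, 239.89899; fragment remainder −18.01056), reported as variable modifications, and localise in PTMProphet's lability mode. Use 1% FDR, localisation probability of at least 0.75 and precursor purity of at least 0.5. Test one plex first, checking channel annotations, any reference channel and localised site counts against the default search.

Analyse the TMT-Integrator site table in limma, including plex as a covariate. If unenriched data exist, MSstatsPTM can adjust for protein abundance. MaxQuant is a slower alternative.

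NCE 37 suits TMT, but mention MS2 ratio compression in the paper.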